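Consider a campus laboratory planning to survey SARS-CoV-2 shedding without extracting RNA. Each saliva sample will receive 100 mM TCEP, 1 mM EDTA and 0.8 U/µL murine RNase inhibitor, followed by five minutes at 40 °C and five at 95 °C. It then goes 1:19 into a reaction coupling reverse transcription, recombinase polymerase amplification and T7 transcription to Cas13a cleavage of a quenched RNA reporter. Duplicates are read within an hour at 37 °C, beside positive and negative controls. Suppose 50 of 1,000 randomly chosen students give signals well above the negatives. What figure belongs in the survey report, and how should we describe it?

My first concern is that saliva is rich in RNases, which could cut the reporter without any virus present. To explain these results, substantial activity would have to survive in about one sample in twenty. But 100 mM TCEP with heating to 95 °C reduces and unfolds the disulfide-stabilised RNases, and the inhibitor offers protection during the warm-up. With a further twentyfold dilution, I think residual activity is unlikely to explain many strong signals. Retesting positives without the guide would confirm that cheaply.

Could the treatment suppress detection instead? Carryover is about 5 mM TCEP and 0.05 mM EDTA, which should be tolerable, with the EDTA far below the magnesium concentration. The small saliva input does mean I would miss some weak shedders, which limits what a negative means without undermining the positives.

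Assuming the controls behave and duplicates agree, I would report 5.0% (50 of 1,000; 95% confidence interval roughly 3.8–6.5%), described as the proportion of students with SARS-CoV-2 RNA detectable in saliva by this extraction-free assay at the time of sampling. I would state the detection limit and note that the figure is uncorrected for sensitivity, probably somewhat understates all infections, and does not measure infectiousness.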